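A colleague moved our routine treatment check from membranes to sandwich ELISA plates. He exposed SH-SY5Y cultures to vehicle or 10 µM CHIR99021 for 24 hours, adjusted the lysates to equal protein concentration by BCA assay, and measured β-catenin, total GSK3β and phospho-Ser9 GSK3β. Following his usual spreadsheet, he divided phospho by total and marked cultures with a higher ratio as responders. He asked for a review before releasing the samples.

The spreadsheet's denominator is total GSK3β, which a day of CHIR99021 at this dose can lower in these cells. That change is in the lysate, so it affects an ELISA just as it does a blot. An unchanged phospho reading divided by a smaller total gives a higher ratio, although no phosphoprotein has been gained.

He can reuse his readings. He should convert each through its standard curve, express it per milligram of lysate protein, and divide by the matched vehicle value. Any phospho/total ratio should appear beside those separate fold changes. Ser9 should not determine release, because the inhibitor works without that phosphorylation. Nor should he reject or reload samples to make total GSK3β match.

Release should depend on increased β-catenin with comparable protein input. There is no universal cutoff, so he needs several independent pilot batches on these plates, ideally verified with a Wnt reporter or AXIN2. The threshold should pass those batches and fail vehicle-only comparisons. A GSK3β decrease can support the decision if it proves reproducible.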